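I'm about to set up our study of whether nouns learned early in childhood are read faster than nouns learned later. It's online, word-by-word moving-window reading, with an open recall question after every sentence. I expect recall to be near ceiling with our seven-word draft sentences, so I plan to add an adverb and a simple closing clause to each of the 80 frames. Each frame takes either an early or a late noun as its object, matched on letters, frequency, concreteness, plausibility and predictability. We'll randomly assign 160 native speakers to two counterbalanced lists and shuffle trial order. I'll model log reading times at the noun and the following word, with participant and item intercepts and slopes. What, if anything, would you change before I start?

Your comparison is between two nouns in the same frame, so anything you add to a frame is shared by both conditions. Counterbalancing and shuffling take care of frame difficulty and practice, while your matching covers the most obvious lexical rivals. With 160 readers, 40 trials per condition each and the random slopes you describe, I see no reason to alter the sample or model.

Near-ceiling recall would be a problem in a memory experiment, where accuracy is the outcome and needs room to vary. Your outcome is reading time, and the question is there to keep people attentive. Readers can remember every sentence perfectly and still take longer over some nouns, so high accuracy is welcome and gives you no reason to make the task harder.

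Would lengthening do any harm, then? With open recall, a much heavier load could encourage rehearsal between key presses, mixing memorization into your reading times. An adverb and a simple clause seem unlikely to do much of that, particularly as the clause is mostly read after the words you measure.

The addition also does something useful. In a seven-word sentence, the object probably falls at or near the end, where readers pause to wrap up and prepare their answer. Moving-window effects often arrive a word late, so you need a following word that is clear of that pause. The closing clause supplies one. An adverb placed directly after the noun would be less helpful, because it would tend to end the main clause just where you measure spillover.

I would go ahead with the longer frames and leave them alone even if recall stays near perfect. As you write them, put the adverb before the verb, and let the closing clause follow the noun without a comma, worded identically for both versions. I am fairly confident that this gives you a sound test, though I expect any difference to be small after such thorough matching.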